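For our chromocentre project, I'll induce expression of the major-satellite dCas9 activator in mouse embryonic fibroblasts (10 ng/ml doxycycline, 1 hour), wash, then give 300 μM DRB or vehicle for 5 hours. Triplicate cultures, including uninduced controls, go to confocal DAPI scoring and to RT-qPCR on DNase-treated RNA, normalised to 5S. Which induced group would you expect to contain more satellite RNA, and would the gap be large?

During the hour in doxycycline, a cell begins making activator mRNA, with protein lagging behind. After the wash, that mRNA continues to be translated, and the activator enters the nucleus and binds the abundant satellite repeats. Most of the induced satellite transcription therefore falls within the following five hours. Vehicle-treated cells can use that whole period, whereas 300 μM DRB inhibits CDK9 and suppresses productive polymerase II elongation within minutes.

One concern is that satellite RNA made before DRB arrives could persist and narrow the gap. That would require the first hour's output to rival that of the next five, which is unlikely when the activator must first be synthesised. Another is that the reference could fall along with the target. However, 5S is a polymerase III product with a large, stable pool, so five hours should change it little.

DRB also cuts short any continuing transcription of the activator gene, so treated cells may contain less activator protein. This pushes the result in the same direction, although it means that the gap, and any protection of chromocentres, cannot be assigned solely to blocked satellite transcription without comparing dCas9 levels.

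The induced vehicle group should contain more satellite RNA, and the gap should be large, roughly severalfold or more depending on the strength of induction. The induced DRB group should remain near uninduced levels. Because inhibition reverses quickly on washout, DRB should stay on the cells until lysis or fixation.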